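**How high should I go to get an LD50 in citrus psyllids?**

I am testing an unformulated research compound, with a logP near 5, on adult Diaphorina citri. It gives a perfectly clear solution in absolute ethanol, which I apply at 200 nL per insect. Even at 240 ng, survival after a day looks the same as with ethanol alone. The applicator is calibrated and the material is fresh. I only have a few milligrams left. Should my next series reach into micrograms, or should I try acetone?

What stands out is that your very lipophilic compound is going onto a waxy insect with no surfactant in the droplet. A clear solution tells you that it dissolved, but says little about how much gets into the psyllid. Keep your solvent and top dose for now, and add 0.01% Tween-80 throughout. Where delivery is the obstacle, leaving it out can understate potency by more than an order of magnitude, so escalating could simply waste your sample.

First make a 1% (v/v) stock by topping up 100 µL of Tween-80 to 10 mL with absolute ethanol. Then take 100 µL of that to 10 mL with more ethanol. This is your working vehicle.

Dissolve the compound in it at 1.2 mg/mL, which is 240 ng divided by 200 nL. Prepare 240, 80, 27, 9 and 3 ng doses, always diluting with working vehicle. Using plain ethanol here would dilute away the surfactant.

Chill the adults and dose each on the abdomen. Aim for roughly ten per dose in three separate cohorts, moving the range if a pilot misses the midpoint. Your controls must get the Tween-80 vehicle too. Also run matching doses in ethanol alone, with their own ethanol controls.

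Count deaths at 24 hours. Provided fewer than 10% of controls die, adjust each treated proportion T for its control proportion C using (T − C)/(1 − C). Fit mortality against log dose, and quote the vehicle with your LD50.

If only the surfactant series kills, formulation was holding you back. If neither does, it is then worth trying acetone, another adjuvant, more compound, a synergist or injection.

Do keep that paired comparison, because support for this comes from very few compounds and yours may gain less. The surfactant probably aids spreading and uptake, although that is an inference, and 0.01% is a workable level that has not been optimized.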